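A clinician might assume that a dengue prevalence estimate is sound if it survives resampling. Yet methods that work without confirmed diagnoses often presume identical blood profiles, within cases and non-cases, across sites. They probably convert other site differences into prevalence errors, which resampling cannot expose.

Repeating a brain perfusion scan has a similar limit. If the analysis sets the signal from cerebrospinal fluid to zero, labelled water in that fluid is credited to grey matter every time. In each case, a built-in premise displaces the estimate, and repetition preserves the displacement.

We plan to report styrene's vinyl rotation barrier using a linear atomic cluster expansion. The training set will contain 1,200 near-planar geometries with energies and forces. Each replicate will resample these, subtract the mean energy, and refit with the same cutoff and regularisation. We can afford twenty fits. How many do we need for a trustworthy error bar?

Every replicate inherits one premise, so their spread cannot measure the error that it forces into the free terms. Our mean-based one-body energy matches the presumed profiles and the silent fluid, while our interactions match prevalence and grey matter flow. The premise says that dismantling styrene into atoms costs nothing. Probably because the fit then builds no deep well, the unsampled barrier can become a drop. Twenty fits could agree on it.

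Unlike the imagers, we should not add a free term. The energy reference alters even nonreactive torsions, and must be set from isolated atoms before replicates are counted.

1. Compute triplet carbon and doublet hydrogen atoms with the training settings.
2. Fix the one-body terms to these in every fit, with no centring or free intercept, even if test errors rise slightly.
3. Check one fit against a directly calculated rotation, since the barrier may still be overestimated.
4. Add replicates until their spread stabilises, and report the discrepancy from that scan separately.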